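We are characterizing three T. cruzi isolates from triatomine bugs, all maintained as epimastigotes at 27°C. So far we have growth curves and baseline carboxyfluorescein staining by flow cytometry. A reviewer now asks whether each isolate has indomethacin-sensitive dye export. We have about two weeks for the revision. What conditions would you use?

Give every isolate two assay temperatures: 37°C to reveal transport and 27°C to describe it under vector conditions. Testing only where they grow can make real inhibition look marginal, whereas warming may roughly triple the responding fraction. That gain is not established across isolates, so examine each pair.

Keep indomethacin near 600 µM during half an hour of loading and half an hour of efflux. Half that dose can miss the effect. Score dye retention against vehicle at the same temperature, verify survival at 37°C, and save freshly loaded aliquots to exclude uptake differences.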